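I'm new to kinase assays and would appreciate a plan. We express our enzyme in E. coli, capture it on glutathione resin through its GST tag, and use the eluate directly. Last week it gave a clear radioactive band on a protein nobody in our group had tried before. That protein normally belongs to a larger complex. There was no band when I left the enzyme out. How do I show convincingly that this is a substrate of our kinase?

Most people would repeat the assay with a known substrate and a kinase-dead mutant. Include both, but they can give perfect results even when the new band depends on GST. The known substrate proves only that the enzyme is active, and the mutation abolishes tag-enabled activity as well as intrinsic activity. Bacterial expression and agreement with other GST-based work do not settle it either.

The decisive experiment is to take the tag off. Cleave half of one eluate, recloning with a protease site if necessary, and clear away the protease and free GST. Handle the remainder identically without protease. Use a stained gel to confirm complete cutting and intact kinase. Also make a version with a small tag such as FLAG, ideally including a batch from another host.

Next, give each enzyme form both your candidate and the known substrate in parallel reactions. Keep molar concentrations, reaction times and exposures equal, and use an enzyme dilution series to locate the linear range. Subtract background, then divide candidate signal by known substrate signal. This ratio distinguishes a change in specificity from a preparation that has simply become weaker.

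Test your candidate within its native complex too. If another kinase is known to modify the same site, titrate it alongside yours to put the efficiency in perspective.

If the ratios agree and the mutant is inactive, report direct phosphorylation in vitro with its relative efficiency. If only the candidate band goes after cleavage, report activity dependent on the tagged preparation. If both bands go, suspect that processing harmed the enzyme. Until then, write that the GST-fusion preparation phosphorylates the protein and that tag independence is untested.

This precaution rests on evidence from one kinase, so yours may well pass. Bear in mind that a missing band can hide weak activity, and that none of these reactions demonstrates a cellular role.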